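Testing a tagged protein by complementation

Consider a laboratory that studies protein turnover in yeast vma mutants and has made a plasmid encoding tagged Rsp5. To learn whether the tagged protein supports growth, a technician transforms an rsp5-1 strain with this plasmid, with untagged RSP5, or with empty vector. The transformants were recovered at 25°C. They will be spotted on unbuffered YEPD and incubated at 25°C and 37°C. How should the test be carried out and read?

Complementation can be read only under conditions that stop the unrescued mutant. In a laboratory working on vma strains, the plate recipe therefore deserves a glance. Their usual medium, YEPD buffered to pH 5 with 50 mM potassium succinate and phosphate, allows rsp5-1 and glc7-12 single mutants to grow at 37°C, while the corresponding vma double mutants grow very poorly. On that medium, even the empty vector could appear to rescue.

The plates in this example are unbuffered. The allele should show its ordinary temperature sensitivity, and the standard procedure is appropriate.

1. Pick several independent transformants for each plasmid. Include a wild-type strain carrying empty vector.
2. Grow the cultures at 25°C in medium that selects for the plasmid.
3. Adjust them to the same optical density and prepare tenfold serial dilutions.
4. Spot equal volumes on two YEPD plates, placing every strain on each plate.
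5. Incubate one plate at 25°C and the other at 37°C for two to three days, and photograph both.
6. Inspect the controls. Every strain should grow at 25°C. At 37°C, wild type and the mutant carrying untagged RSP5 should grow, while the mutant carrying empty vector should show little or no growth. If it grows well, check its identity and the incubator temperature.
7. Compare the tagged and untagged constructs at 37°C, considering both colony size and the last dilution that grows.

Similar growth means that the tagged protein complements the allele. Intermediate growth suggests partial function. Growth no better than the empty vector means that the construct fails to complement, in which case its expression should be checked before the tag is blamed.

A positive result shows that the construct supplies enough activity for growth. Ubiquitination of any particular substrate still requires its own assay.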